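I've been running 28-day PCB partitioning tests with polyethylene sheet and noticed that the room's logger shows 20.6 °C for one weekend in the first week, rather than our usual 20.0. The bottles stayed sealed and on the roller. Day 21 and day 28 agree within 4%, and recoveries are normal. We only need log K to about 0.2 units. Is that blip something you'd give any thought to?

No, I wouldn't give it any more thought, and I'd use the results as they are.

PCB partitioning between polyethylene and water typically shifts by roughly 0.01 to 0.03 log units per degree. Even if the whole test had run 0.6 °C warm, log K would move by only about 0.02 at most, a tenth of what you can tolerate. In fact, the effect will be smaller still, because equilibrium is set by the final temperature and your bottles had about three weeks back at 20.0 °C.

Your own checks support that. The 4% difference between days 21 and 28 is under 0.02 log units, and normal recoveries from sealed bottles give no reason to suspect losses. Note the excursion in your lab record, report the nominal 20 °C with the logged range, and go ahead with calculating log K.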